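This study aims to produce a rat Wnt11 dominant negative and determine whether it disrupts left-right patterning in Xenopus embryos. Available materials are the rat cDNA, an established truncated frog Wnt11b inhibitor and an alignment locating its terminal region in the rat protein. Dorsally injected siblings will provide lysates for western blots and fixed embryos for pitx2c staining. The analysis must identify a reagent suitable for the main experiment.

We will compare several endpoints before committing to one. These will include the aligned position, a stop about 12 residues earlier and another neighbor, all without appended residues. Alignment alone is insufficient because identical shortening can strengthen one ortholog and weaken another. Support comes only from human and frog Wnt11, so we assume no ranking for rat.

Candidates, full-length ligand and the frog inhibitor will be injected at equal mRNA doses. Rat proteins will be detected through a common epitope, divided by loading controls and reported semi-quantitatively relative to full length.

The primary outcome will be the fraction of embryos lacking pitx2c, compared with uninjected siblings within each clutch. Left, right and bilateral staining will remain separate categories, since bilateral expression points toward excess activity. Gastrulation defects will not count as evidence of inhibition.

We will advance the well-expressed candidate that most increases absent staining. Confirmation will use organizer nodal1 after plasmid injection and wild-type rescue. The selected construct's pilot rates will determine the final sample size.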